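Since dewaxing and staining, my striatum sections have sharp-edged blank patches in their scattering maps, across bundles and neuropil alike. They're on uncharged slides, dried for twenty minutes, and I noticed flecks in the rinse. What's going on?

Pieces of tissue have almost certainly come off the slides, and those are the flecks in your rinse. Uncharged glass grips poorly, and twenty minutes of drying leaves water under the section.

Check a patch in brightfield. Bare glass confirms loss, while tissue in a different focal plane means it has lifted. If the tissue is intact and flat, look for a bubble and remount.

Missing areas can't be recovered, so mask them and their curled edges, or recut. Use charged slides and a clean water bath without gelatin, drain upright, dry overnight at 37°C, and bake at 60°C for 30 to 60 minutes before dewaxing. Rinse by gentle dipping. Give any unstained spares on plain glass the same drying and baking, and test one first.

If you need neuropil orientations, also try scanning in wax before baking, at a shorter exposure, since dewaxing can weaken gray matter signal and staining only partly restores it.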